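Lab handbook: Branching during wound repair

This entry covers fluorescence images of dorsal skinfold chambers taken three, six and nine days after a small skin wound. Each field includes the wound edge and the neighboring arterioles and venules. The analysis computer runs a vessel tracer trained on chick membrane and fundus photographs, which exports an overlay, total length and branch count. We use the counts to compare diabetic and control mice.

1. Decide whether capillaries count, then hand-mark junctions around the widest vessels before opening overlays, so the software cannot influence you.
2. Magnify those vessels' tracings first, because one lumen can become a false network. Require one centerline and one marker per fork.
3. Calculate automated/manual for matching regions in each group. Counts can run roughly tenfold high despite correct lengths and convincing overlays, although that figure is too uncertain to divide by.
4. If false junctions are frequent or group-dependent, count manually, since dilation could mimic branching.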